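What does the difference between treated and untreated samples really measure?

Neurophysiologists estimate a sodium leak from the current that gadolinium removes. In low calcium and magnesium, gadolinium probably also removes a current flowing the other way, so the leak looks too small.

Biochemists add valinomycin to discharge the voltage across a vesicle, expecting a charge-moving enzyme to accelerate. The compound can also inhibit the enzyme directly, hiding the acceleration. In both cases, two effects are recorded as one.

**Exercise.**

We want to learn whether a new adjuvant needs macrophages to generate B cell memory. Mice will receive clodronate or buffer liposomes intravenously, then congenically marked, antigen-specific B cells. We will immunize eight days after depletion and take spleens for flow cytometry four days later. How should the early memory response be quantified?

**Solution.** Here, too, one treatment defines its target's contribution, so anything else it changes will be credited to that target. Clodronate corresponds to gadolinium or valinomycin, and its second effect can be loss of much of the splenic B cell pool. Unlike those examples, this would exaggerate the result: memory counts could fall even if the adjuvant worked normally.

The loss can be present despite an eight-day wait. It is unexplained and laboratories disagree about it, so first count total B cells with beads and report them separately. If they fall, compare 100 × donor memory events ÷ total B cell events for each spleen.

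Validate that denominator in unimmunized recipients of both treatments. Similar donor frequencies support it. If donor numbers instead hold steady while host cells disappear, use absolute counts.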